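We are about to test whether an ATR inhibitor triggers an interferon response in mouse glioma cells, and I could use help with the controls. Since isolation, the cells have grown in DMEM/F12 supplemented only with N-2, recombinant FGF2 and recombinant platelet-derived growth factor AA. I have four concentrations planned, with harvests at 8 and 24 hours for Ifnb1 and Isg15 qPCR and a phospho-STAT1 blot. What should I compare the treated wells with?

Compare them with solvent-treated cells in the same medium, harvested at the same time.

That comparison becomes doubtful when the medium contains human platelet lysate, a complex extract that can activate type I interferon signalling in glioblastoma cells. Controls may then be stimulated already, and the cells need checking against cultures moved to fetal bovine serum. Despite its name, your platelet-derived growth factor is a single recombinant protein. These cells have never been in lysate, so keep their medium.

Seed at equal density, and hold growth factors and solvent constant across all doses. Include mouse interferon beta to confirm STAT1 phosphorylation and Isg15 induction, and transfected poly(I:C) to confirm that Ifnb1 can be induced. Use three independent cultures and record viability.

For each transcript, subtract the reference gene Ct to obtain ΔCt, then subtract the matching vehicle ΔCt and report 2^(−ΔΔCt). Express phospho-STAT1 relative to total STAT1, with a loading control. A reproducible, dose-related rise over vehicle can be read as induction by the inhibitor.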